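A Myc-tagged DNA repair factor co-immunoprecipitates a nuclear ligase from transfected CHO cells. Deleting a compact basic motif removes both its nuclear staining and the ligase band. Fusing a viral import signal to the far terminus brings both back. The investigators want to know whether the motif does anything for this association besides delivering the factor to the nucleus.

A band arises when the proteins both meet and bind, so roughly, signal = nuclear access × binding ability. Deletion removes access, concealing the second term. An added basic signal restores access but might also restore binding, even from afar. Rescue therefore cannot separate the terms.

To isolate binding, hold access constant. Importin needs positions one, two and four of the classical monopartite core, so change only native position three, to alanine and separately to something milder, without an added signal. Verify nuclear localization and compare co-IP with wild type and the deletion. Loss implicates the motif beyond import, while retention leaves the question open.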